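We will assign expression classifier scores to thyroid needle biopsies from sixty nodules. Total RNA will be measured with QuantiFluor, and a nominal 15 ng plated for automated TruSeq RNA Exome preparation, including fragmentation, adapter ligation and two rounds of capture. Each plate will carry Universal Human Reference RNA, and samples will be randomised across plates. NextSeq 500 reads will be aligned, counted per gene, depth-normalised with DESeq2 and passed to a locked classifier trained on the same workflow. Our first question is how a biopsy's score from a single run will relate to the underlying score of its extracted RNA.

Capture-based RNA sequencing was designed for small amounts of RNA, including degraded material from fixed tissue. It needs fragments long enough to copy and hybridise, and enough distinct molecules to represent the transcripts, but it does not need intact poly(A) tails. Ordinarily preserved thyroid biopsies meet those requirements at 15 ng. The classifier was also trained on this workflow, so reproducible fragmentation and capture biases are already built into its scale.

Quantitation and pipetting errors could change the true input. A rough error of 20 to 30% would deliver about 10 to 20 ng, which changes library yield without appreciably changing transcript proportions. Even 10 ng represents roughly a thousand cells' worth of RNA, enough to sample moderately expressed genes well, and depth normalisation removes the difference in scale. A substantial score shift would probably require a severalfold shortfall or severe degradation, causing gene dropout and high duplication. Routine dispensing error is much smaller.

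DESeq2 normalisation also assumes that most genes provide a stable basis for scaling. Thyroid samples can be dominated by thyroglobulin or vary in blood content, but a median of gene ratios resists a few abundant transcripts. Differences in cell mixture are, in any case, part of the extracted RNA whose score is being estimated. Plate effects may add a small shared offset, which the reference RNA can reveal.

A single run should therefore give the underlying score of the extracted RNA plus a small, approximately unbiased technical error. Scores across the sixty nodules should track their underlying values closely, with calls liable to change mainly within about two technical standard deviations of the cutoff. The exact width of that band must come from repeat preparations.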